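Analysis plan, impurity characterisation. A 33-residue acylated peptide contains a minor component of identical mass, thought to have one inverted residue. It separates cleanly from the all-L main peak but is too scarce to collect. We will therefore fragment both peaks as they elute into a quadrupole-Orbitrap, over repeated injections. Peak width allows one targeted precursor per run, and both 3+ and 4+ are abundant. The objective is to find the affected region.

We will target 4+, first verifying on this system that it locates a synthetic central epimer, since support across peptides is limited. Although 3+ has less mobile protons, it can yield every cleavage without revealing the site.

Each HCD fragment intensity will be divided by the total matched intensity. The endpoint is the largest significant y(n)²⁺ increase over the main peak. We will report about three residues around positions 32 − n and 33 − n, because enhanced cleavage falls slightly C-terminal to the inversion. A flat profile will be inconclusive, especially for terminal sites.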